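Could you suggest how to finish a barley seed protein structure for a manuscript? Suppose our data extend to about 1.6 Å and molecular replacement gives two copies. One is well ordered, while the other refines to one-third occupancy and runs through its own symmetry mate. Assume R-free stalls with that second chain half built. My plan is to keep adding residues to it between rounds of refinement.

Rebuild that chain in a temporary tripled cell, where the work can be much easier. In your present cell, its weak density is superimposed on its mate's.

First exclude twinning, wrong symmetry and missed superlattice reflections. Then triple an axis that permits clash-free packing, say a, keeping the space group if its operators still apply. Copy the ordered chain by one and two original a translations and include the second chain once, all at full occupancy.

Reindex as (3h, k, l) and give every reflection, measured or not, a free-R flag, preserving existing assignments. REFMAC5 then fills the unmeasured two-thirds from your model, which separates the densities without adding experimental information.

Each round, correct both unique chains, regenerate the copies, refine with noncrystallographic symmetry restraints, and validate geometry and rotamers thoroughly. Difference peaks keep the original repeat, so assign them by chemistry and contacts.

Finally, collapse to the measured cell, delete duplicates, and set the second chain and its solvent to 0.33. Refine against the original data, check R-free and difference density, and report that model.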